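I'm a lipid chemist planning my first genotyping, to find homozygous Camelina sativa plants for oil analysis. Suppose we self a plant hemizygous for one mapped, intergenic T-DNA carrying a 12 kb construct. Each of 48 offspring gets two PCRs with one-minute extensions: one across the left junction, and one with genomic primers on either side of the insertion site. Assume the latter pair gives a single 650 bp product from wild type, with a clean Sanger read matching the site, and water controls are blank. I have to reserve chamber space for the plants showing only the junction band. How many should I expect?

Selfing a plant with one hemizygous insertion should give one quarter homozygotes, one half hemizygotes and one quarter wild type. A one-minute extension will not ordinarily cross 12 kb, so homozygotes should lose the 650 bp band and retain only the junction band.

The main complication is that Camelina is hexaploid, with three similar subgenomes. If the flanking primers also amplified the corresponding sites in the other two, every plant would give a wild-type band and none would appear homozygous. Does the clean read exclude that? It came from wild-type DNA, where a perfectly matched target can outcompete slightly mismatched copies and dominate the product. In a homozygote, both copies of that target are interrupted by 12 kb. The related sites then have the primers to themselves, and once copied, their products match the primers perfectly. They could give a convincing band near 650 bp in exactly the plants that should lack one. Neither wild type nor water tests that situation.

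So about 12 of the 48 should be homozygous, but you can't count on any showing only the junction band.

Keep the two-band plants and Sanger sequence the 650 bp product from those plants themselves. Align the reads with the insertion site and its counterparts in the other two subgenomes, and look at the bases that distinguish them. A read matching the true site means an intact allele remains, so the plant is hemizygous. A read carrying only the other subgenomes' bases marks a probable homozygote. If every carrier gives the true site, homozygotes really are missing, and the insertion itself becomes suspect.

Reserve space for about 12 homozygotes, with a few places spare, but be ready to hold all 36 or so junction-positive seedlings until the reads tell you which they are.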